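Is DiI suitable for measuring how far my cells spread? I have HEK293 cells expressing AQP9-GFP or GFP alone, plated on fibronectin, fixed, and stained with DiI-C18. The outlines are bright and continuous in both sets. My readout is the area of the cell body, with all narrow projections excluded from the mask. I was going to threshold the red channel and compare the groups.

Yes, go ahead with that threshold. A common stain can mislead when you count or measure the fine tubules induced by a membrane protein, since dye may not reach their ends and fixative may remove them. Your masks exclude those structures, so their visibility does not enter the result. The boundary you need is already well labeled in both sets.

Apply one segmentation rule to every image, inspect the overlays for merged neighbors, and convert pixels to square micrometers. Then compare body areas, treating independent platings as your replicates.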